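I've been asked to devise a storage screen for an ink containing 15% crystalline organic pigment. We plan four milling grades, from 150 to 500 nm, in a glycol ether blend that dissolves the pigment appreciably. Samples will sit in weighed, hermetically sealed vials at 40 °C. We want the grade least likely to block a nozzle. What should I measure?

Evaporation is what everyone will ask about, but sealing and weighing the vials covers that. What bothers me is that a nozzle can be blocked by a few particles, whereas routine sizing summarises the crowd. Whenever most of a sample stays the same, it pulls the overall result towards no change. Biofilm assays suffer from this when stain from a thick ring at the liquid surface is pooled with stain from the bottom, concealing extra growth there.

With dynamic light scattering, the surviving fine pigment would dominate, and occasional large crystals might sink or miss my aliquot. I could recommend the very ink that clogs. Concentrated azelaic acid suspensions grow needles despite steady size readings, probably for such sampling reasons. I don't know that this pigment will, but its solubility gives me grounds to check.

So I'll rank nothing until I've used the microscope. I'll redisperse each ink, spread it thinly without dilution, and photograph a fixed number of fields at 200× and 500×. I'll do that fresh and after ten days at both room temperature and 40 °C, rejecting grades with needles or other new crystals over 2 µm. The finest may fare worst, since small crystals are more soluble. If all fail, I'll try gentler milling and more stabilising polymer.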